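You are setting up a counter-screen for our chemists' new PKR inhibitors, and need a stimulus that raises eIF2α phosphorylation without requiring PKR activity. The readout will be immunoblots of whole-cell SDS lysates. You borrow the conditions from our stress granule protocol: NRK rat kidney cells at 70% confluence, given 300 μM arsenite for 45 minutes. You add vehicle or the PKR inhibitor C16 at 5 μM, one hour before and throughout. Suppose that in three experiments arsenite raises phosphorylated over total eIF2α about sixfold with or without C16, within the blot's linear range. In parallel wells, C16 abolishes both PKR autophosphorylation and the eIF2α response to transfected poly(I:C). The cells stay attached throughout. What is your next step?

The stimulus has to raise eIF2α phosphorylation while PKR is inactive, and arsenite gives about sixfold with or without C16, three times over. That fits how arsenite works, since the stress it causes signals largely through another eIF2α kinase, HRI. Still, an unchanged signal only means something if the inhibitor was working.

The poly(I:C) wells address that. In the same cells, C16 removes both PKR autophosphorylation and the downstream response, so it gets in and blocks its target. Those wells also received transfection reagent, but a small, permeable compound should not need that help to enter. Arsenite could activate PKR by a different route from RNA, but C16 acts at the ATP site, which either route requires. Nor is there a good chemical reason to expect arsenite to disable the drug.

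Could the blot be hiding a decrease? The signals are within the linear range and normalized to total eIF2α, so saturation and loading are poor explanations. The cells remain attached, so you aren't comparing different sets of survivors. These conditions should produce stress granules, but whole-cell SDS lysis dissolves them, leaving little chance of losing protein in a discarded pellet.

C16 at 5 μM may well inhibit other kinases. That would have complicated a fall in the arsenite response, but there was no fall, and an off-target increase that exactly cancels a PKR contribution is a strained explanation. PKR might also be active while another kinase covers for its loss. Even then, the response would not require PKR, which is all you asked. A knockout or formal identification of the kinase would therefore not change the decision.

Adopt these conditions and start testing the chemists' compounds, using the same one-hour pretreatment and 300 μM arsenite for 45 minutes. Keep vehicle and C16 as references, and retain the parallel poly(I:C) wells so each compound is judged at a concentration that blocks PKR. A compound that suppresses the poly(I:C) response and spares the arsenite response passes, while one that lowers the arsenite response is flagged for activity beyond PKR. I am confident the assay is ready for that job.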